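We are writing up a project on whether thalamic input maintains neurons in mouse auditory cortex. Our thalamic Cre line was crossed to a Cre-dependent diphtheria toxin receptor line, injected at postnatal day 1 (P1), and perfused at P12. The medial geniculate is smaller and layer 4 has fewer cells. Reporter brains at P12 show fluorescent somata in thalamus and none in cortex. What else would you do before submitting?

Above all, section reporter pups at P1, including auditory cortex. Cells can stop fluorescing while remaining recombined, so your P12 images may omit neurons that were vulnerable when you injected. Take faint somata seriously, as killing requires little receptor.

Next, sample the ablation cross each day from P1 to P12 for dying cells and clustered microglia. Unintended death may peak five or six days after injection and then clear. That timing rests on sparse evidence from one driver, so cover the whole interval.

Count every cortical layer in strips of one width, and express survival as 100 × ablated count / count in injected Cre-negative littermates. Judge specificity using layers that were dark at P1.

Finally, separate the causes. Electroporate the receptor into embryonic thalamus, dose at P1, and ask whether layer 4 still declines. If your new map reveals a cortical population, ablate it alone in other pups. Your conclusion holds if the thalamic lesion reproduces the deficit and the cortical lesion does not.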